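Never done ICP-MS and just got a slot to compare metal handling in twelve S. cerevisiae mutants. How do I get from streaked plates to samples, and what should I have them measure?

Grow liquid cultures, wash the cells, digest them in nitric acid and ask for a full element panel. Talk to the facility first about volume, acid strength and whether they do the digestion.

Start four separate colonies per mutant, plus the matched parent, overnight in one batch of synthetic complete. Dilute to OD600 0.1 in 20 mL and shake at 30°C to about 0.8 to 1, staggering slow growers because growth phase changes metal content. Use plastic flasks, since glass contributes metals, and put one replicate of every strain in each batch. A pmr1 deletion, which accumulates manganese, makes a useful positive control.

Record the OD and volume, then spin at 3,000 g for five minutes. Wash twice with cold 1 mM EDTA, pH 8, to remove surface metals, and once with ultrapure water. Work quickly in metal-free polypropylene tubes. Pellets keep at minus 20°C.

Add 0.5 mL of concentrated trace-metal-grade nitric acid in a fume hood, wearing acid-resistant gloves and eye protection. Leave loosely capped overnight, heat at 90°C for about two hours until clear, then cool and dilute to 10 mL, giving roughly 3 to 5% acid. Take three empty tubes and a certified reference material through the digestion too.

Ask for iron, zinc, copper, manganese, cobalt, nickel, molybdenum, magnesium, calcium, potassium, phosphorus and, if available, sulfur. Request internal standards, collision cell mode for iron and a randomised run order. Normalise to OD units harvested and cross-check against phosphorus, or use the dry weight of larger parallel cultures if mutants clump or differ in size.

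Poor iron or copper uptake can lower those metals or show only as high molybdenum. That rise may depend on medium and growth phase, so include an ftr1 deletion to check. Mitochondrial defects can cause it too, so follow up by testing growth with an iron chelator and on glycerol.

If you can, send a few parent samples and blanks ahead to check that signals are well above background. Should the mutants all look alike, repeat with the metal of interest limited or in mild excess, since replete medium hides many defects.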